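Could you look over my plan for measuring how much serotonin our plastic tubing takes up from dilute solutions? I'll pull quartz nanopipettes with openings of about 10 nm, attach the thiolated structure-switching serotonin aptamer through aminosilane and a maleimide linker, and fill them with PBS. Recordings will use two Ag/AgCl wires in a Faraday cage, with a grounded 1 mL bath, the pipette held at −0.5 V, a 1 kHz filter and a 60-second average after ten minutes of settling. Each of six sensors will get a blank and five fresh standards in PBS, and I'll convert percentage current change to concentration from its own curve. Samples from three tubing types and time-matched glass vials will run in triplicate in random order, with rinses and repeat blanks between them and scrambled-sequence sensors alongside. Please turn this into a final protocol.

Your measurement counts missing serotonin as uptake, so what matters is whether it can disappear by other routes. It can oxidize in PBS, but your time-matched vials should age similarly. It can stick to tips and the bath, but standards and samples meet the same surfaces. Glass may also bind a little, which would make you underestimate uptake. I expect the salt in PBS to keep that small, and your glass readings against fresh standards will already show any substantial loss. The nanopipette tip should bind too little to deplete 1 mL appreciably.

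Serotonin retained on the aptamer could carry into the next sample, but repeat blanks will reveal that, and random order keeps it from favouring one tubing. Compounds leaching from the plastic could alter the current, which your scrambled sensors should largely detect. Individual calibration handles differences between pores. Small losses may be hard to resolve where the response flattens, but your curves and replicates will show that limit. All of this assumes a usable calibration slope. Has anything shown that the chosen voltage gives one? A DNA-coated pipette passes more current at negative bias, but more current need not mean more sensitivity. Reasoning stops there, and the rest comes from limited experimental evidence on these sensors: the negative branch usually barely follows concentration, whereas the low-current positive branch responds. Binding is thought to alter both charge density and ion mobility in the layer, with effects that roughly cancel at negative bias.

For the final protocol, pull, coat and fill the pipettes as planned, and record at +0.5 V, inside versus bath. Filter at 1 kHz, settle for ten minutes and average for 60 seconds. Read each blank and standard at −0.5 V too, which will check the choice on your own six sensors. Measure tubing and glass triplicates in random order with rinses, blanks and scrambled controls, then use each sensor's positive-bias curve to report fractional loss relative to glass.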